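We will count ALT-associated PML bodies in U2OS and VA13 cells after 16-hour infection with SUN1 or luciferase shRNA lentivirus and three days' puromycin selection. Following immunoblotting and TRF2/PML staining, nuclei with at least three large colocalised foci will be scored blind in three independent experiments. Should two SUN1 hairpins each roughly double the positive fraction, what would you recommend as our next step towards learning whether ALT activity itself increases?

A doubling with two hairpins in two ALT lines, scored blind against a control given the same infection and selection, would be good evidence that SUN1 depletion increases ALT-associated PML bodies.

Because SUN1 sits in the nuclear envelope, one might ask whether the foci merely reflect a collapsing lamina. That is unlikely. Lamins assemble without SUN1, and SUN2 shares much of its bridging function, so a few days of partial depletion should leave the lamina standing. The score also requires several large foci containing both TRF2 and PML, and disruption severe enough to distort it should be evident in the nuclei being counted. It does not warrant a separate study first.

The remaining gap is the one you identify: these bodies mark where ALT occurs, but counting them does not measure telomere synthesis. C-circles provide an independent, quantitative marker that responds within days, whereas bulk telomere length would barely move in this time.

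I recommend a C-circle assay next, using both hairpins and the luciferase control in both lines, at the same time point and in three independent experiments. Use inputs within the linear range, normalise to genomic DNA, and include reactions without phi29 polymerase and an ALT-negative line such as HeLa. A reproducible rise with both hairpins would support increased ALT activity, which telomeric EdU incorporation in G2 cells could then confirm as new DNA synthesis.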